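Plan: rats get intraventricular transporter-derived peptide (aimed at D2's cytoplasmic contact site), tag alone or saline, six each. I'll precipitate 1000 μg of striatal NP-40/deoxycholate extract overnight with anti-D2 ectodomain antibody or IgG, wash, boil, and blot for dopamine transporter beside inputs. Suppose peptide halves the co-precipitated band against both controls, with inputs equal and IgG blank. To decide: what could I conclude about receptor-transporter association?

Your transporter band depends on both how much D2 you capture and how much transporter accompanies each receptor. Equal inputs and blank IgG don't directly establish equal capture, so that is the error you are assuming cancels. To explain your result, though, the peptide would have to halve receptor recovery. It targets a cytoplasmic site, while your antibody binds the opposite face of the receptor overnight in detergent, where surface and internalized receptors are both accessible. Epitope competition or altered trafficking is therefore unlikely to produce such a loss. Probing the precipitates for D2 would confirm this cheaply.

The other difference is that only the treated extracts contain the competing sequence, which could displace transporter after lysis. But whatever survives clearance and degradation in the brain is diluted, roughly tenfold or more, during extraction. It is more likely to have acted at the higher concentration in the tissue. Ordinary losses from detergent and washing should be similar across groups, and your tag-only arm covers the carrier.

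You could reasonably conclude that the peptide reduces D2 association with the transporter in striatum, leaving about half as much recoverable complex without reducing total transporter, provided the bands are in the linear range. That fits competition at the intended contact site. It doesn't by itself prove direct binding, reveal what fraction of transporter is normally associated, or show a change in dopamine uptake.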